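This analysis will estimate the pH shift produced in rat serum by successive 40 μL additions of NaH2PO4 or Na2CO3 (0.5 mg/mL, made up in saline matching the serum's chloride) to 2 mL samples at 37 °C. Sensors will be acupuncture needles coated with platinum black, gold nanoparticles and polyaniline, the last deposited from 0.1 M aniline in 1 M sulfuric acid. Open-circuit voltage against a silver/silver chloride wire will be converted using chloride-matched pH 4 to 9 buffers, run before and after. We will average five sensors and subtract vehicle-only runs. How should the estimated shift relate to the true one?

Potentiometric calibration is built around clean buffers, and transferring it to serum assumes that protons still govern the voltage and that the reference stays steady. Chloride matching takes care of the silver/silver chloride wire, leaving the behaviour of the film to consider.

Other cations could contribute to its voltage. However, each addition delivers only about 0.08 mM phosphate or 0.09 mM carbonate, bringing under 0.2 mM extra sodium against roughly 140 mM. Even a fully sodium-responsive electrode would move only about 0.03 mV, and polyaniline strongly favours protons. Dilution of potassium and magnesium is reproduced by the vehicle.

Unlike buffers, serum also contains proteins that coat surfaces and reductants, such as ascorbate, that can shift polyaniline's potential. These could bias absolute pH. To bias the shift, they must change the slope or cause drift that differs between runs. Protons pass readily through adsorbed protein, and the additions supply no reductant, so the likely result is offset and drift, largely removed by subtraction. The bracketing calibrations would reveal lasting slope loss.

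Serum is also well buffered. At a rough capacity of 10 mM per pH unit, each addition shifts pH by about 0.01, or 0.5 mV. Uneven carbon dioxide loss could rival one step, so samples should be covered and identically timed.

The estimated shift should therefore approximately match the true one, downward with NaH2PO4 and upward with Na2CO3, without substantial systematic distortion. Single steps will be near the noise, and cumulative shifts will be more reliable.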